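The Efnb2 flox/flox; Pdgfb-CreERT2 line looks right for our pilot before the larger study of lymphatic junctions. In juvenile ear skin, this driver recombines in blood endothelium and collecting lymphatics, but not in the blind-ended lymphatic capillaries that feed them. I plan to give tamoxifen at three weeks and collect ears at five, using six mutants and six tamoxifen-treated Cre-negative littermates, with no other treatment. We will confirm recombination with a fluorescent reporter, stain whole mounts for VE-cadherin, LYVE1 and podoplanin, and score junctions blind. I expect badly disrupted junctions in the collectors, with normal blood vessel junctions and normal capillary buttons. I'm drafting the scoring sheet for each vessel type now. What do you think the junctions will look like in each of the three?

I'm reading out VE-cadherin at cell borders, so I need to consider what could move it in each vessel. Two weeks should allow existing ephrinB2 to turn over, although the reporter only approximates deletion. In collectors, ephrinB2 signaling through EphB4 supports the junctional cytoskeleton, so I expect continuous zippers to become irregular or broken.

Blood endothelium also loses the gene, but by three weeks these vessels are largely established, with basement membrane and mural support. With no inflammatory or angiogenic challenge, I expect little visible change.

The capillaries keep the gene, which rules out a direct effect. However, their lymph has to leave through the collectors. If those leak, fluid returns to the tissue, and if their valves fail, it backs up. Valve maintenance also depends on ephrinB2, so both are plausible. Buttons can remodel into zippers, and up to two weeks of distension, swelling and accompanying inflammation could drive that in a growing ear. Nothing in the design excludes this, and the worse the collectors are, the likelier it becomes. A normal-versus-disrupted score would miss it, because a zippered capillary looks intact.

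Could I also mistake such a capillary for a collector? I could if I relied on junction shape, and LYVE1 can shift when drainage fails. Blind ends and valves, traced with podoplanin, are safer landmarks.

I therefore expect disrupted collectors and essentially normal blood vessels, but I can't count on normal capillaries. A partial shift toward zippers is a real risk, especially upstream of the worst collectors. I'd run the pilot with two changes to the sheet: identify lymphatic segments by anatomy, and score capillary junctions as button, intermediate, zipper or disrupted. I'd read any shift in reporter-negative capillaries as probably secondary to impaired drainage.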